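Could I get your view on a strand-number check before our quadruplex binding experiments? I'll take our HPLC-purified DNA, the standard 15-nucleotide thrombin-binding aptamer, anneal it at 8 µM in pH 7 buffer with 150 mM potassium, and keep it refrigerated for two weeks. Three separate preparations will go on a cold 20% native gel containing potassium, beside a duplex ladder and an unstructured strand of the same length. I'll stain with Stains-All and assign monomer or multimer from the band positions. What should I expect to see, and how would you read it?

You should most likely see one main band running ahead of the unstructured 15-mer in all three preparations. In potassium, this aptamer forms a compact, intramolecular antiparallel quadruplex with two G-quartets, and that compaction generally helps it through a 20% gel.

Two weeks in the cold could give some G-rich sequences time to assemble into multimers, but I think the risk is small here. Your strand has runs of only two guanines, 8 µM is a modest concentration, and rapid intramolecular folding competes strongly with association. Its loops also cover the quartet faces, discouraging the stacking that often joins parallel quadruplexes. Unfolding during the run is similarly unlikely because the gel is cold and contains potassium. Detection should be adequate, since a 10 µL load holds nearly 400 ng of DNA, although Stains-All may miss a trace species.

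The main limit on interpretation is that native mobility reflects shape and effective charge as well as strand number. The duplex ladder is therefore a positional reference, and an apparent size in base pairs will not convert directly into a number of strands. That would matter more for an unfamiliar sequence with several plausible folds. For this aptamer, with a same-length control alongside, the comparison is adequate for a routine check.

Run it as planned, and read a single, reproducible band ahead of the unstructured strand as good support for folded monomer. A distinct additional slower band would suggest a multimer, though one level with the control could also be unfolded material, and a smear would suggest exchange during the run or a salt effect. If the fast band dominates, as I expect, move on to your binding experiments.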